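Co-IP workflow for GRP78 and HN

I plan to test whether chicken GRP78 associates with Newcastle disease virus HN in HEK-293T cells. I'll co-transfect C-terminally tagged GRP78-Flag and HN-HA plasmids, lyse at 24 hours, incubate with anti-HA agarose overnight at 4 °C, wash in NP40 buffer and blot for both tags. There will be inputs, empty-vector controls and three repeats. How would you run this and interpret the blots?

I picture HN entering the ER, where its unfolded ectodomain meets GRP78, is held briefly and is released as it matures. At 24 hours, fresh HN is still arriving, so some should be bound at lysis.

Could overexpression or Flag invent that encounter? A C-terminal tag masks GRP78's KDEL retrieval signal, letting some escape the ER, but the protein still enters beside HN with its substrate-binding domain intact. Excess chaperone could inflate the band, yet binding nascent viral glycoproteins is its normal job, so a wholly artificial association seems unlikely. Blotting HN-only precipitates for endogenous GRP78 would check this conveniently.

After lysis, ATP is diluted and depleted, which favours retention of bound clients overnight. GRP78 could also grab newly exposed HN, though cold and dilution limit this. Mixing separately transfected lysates would show how much binding forms in the tube.

I'd go ahead, lysing in cold NP40 buffer with protease inhibitors and no added ATP, clearing well, washing four or five times and including GRP78-Flag plus empty vector on the anti-HA beads. I'd expect Flag near 78 kDa in the HN-HA precipitate, with little in that control despite comparable inputs. Since HN runs at a similar size, I'd probe separate blots. That pattern supports association in co-expressing cells, most simply as chaperone and client. It doesn't establish direct contact or a surface receptor role, and for localisation work I'd move Flag ahead of KDEL.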